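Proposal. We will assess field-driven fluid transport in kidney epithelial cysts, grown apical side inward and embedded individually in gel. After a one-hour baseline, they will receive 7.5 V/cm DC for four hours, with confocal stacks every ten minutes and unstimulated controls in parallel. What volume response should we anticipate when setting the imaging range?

Review. Lumen size stands in for transport here, which is risky whenever the stimulus also drags on the lumen's attachments. Domes of these same cells deflate in a field because the surrounding monolayer migrates, probably making the rim give way. They inflate only once that movement is suppressed.

That reversal requires a sheet joined to the structure, however, and your cysts sit separately in gel. Under these conditions they inflate without any migration inhibitor, so proceed as written. Expect up to about threefold growth in volume within hours, or roughly 45% in diameter, and set the stack depth accordingly. Normalize each cyst to its baseline and keep to 7.5 V/cm, since bursting is common near 10.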